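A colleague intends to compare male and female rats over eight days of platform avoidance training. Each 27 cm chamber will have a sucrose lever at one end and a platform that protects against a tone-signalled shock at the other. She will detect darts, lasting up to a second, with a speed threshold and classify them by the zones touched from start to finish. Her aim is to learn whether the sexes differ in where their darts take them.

These data arise when a continuous path is cut wherever speed crosses a threshold. The fast frames become a dart, and everything before and after is set aside. The planned classification therefore describes where a rat moved quickly, whereas her question concerns where it came from and went.

In this task, the amount of track retained affects the answer. A large group difference in darts touching a single goal can become undetectable with only one second added on each side, and other differences can appear. The threshold may be clipping the fastest piece out of a longer trip, or the wider window may be combining separate acts, such as a lever visit and a later dart at the platform. The revision is the same either way.

1. Detect darts as planned, and take counts and peak speeds from these unextended bouts.
2. Classify each as platform only, lever only, both or neither, from onset to offset.
3. Classify the same dart again from 1 s before onset to 1 s after offset, keeping the zone boundaries fixed. This is the essential addition.
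4. Calculate each rat's share of darts in each class, and run the same comparison of the sexes under both windows.
5. Before describing a dart as part of a trip, confirm on the track or video that it lies within one continuous movement between lever and platform.
6. Present both analyses and state which conclusions change. Some can survive, as a difference in darts touching neither goal can.

She should not treat the second classification as a correction of the first. A wider window never removes a zone, and it can contain part of a trip, all of one or several movements. I recommend going ahead with both windows written into the plan.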